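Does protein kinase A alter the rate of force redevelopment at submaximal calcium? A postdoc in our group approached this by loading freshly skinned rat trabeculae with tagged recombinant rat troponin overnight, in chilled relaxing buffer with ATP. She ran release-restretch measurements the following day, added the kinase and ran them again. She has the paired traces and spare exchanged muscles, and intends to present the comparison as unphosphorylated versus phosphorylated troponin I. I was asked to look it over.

Her first condition may already carry nearly one phosphate per troponin I. Some native protein remains, and endogenous kinases probably phosphorylate the replacement overnight, despite chilling and without added cAMP. The comparison could therefore understate the effect. This mechanism is unproven, so she should examine her spare muscles by Phos-tag blot.

Unless they show little phosphate, I recommend repeating the experiment with lambda phosphatase immediately before the mechanics. Using it before exchange would let phosphate accumulate again.

Each mounted, exchanged trabecula needs three rigor washes to remove ATP, followed by three in EGTA-free rigor buffer supplemented with 1 mM MnCl₂. She should incubate it there with 3,000 units/mL enzyme for one hour at room temperature, return it through three ten-minute relaxing washes, set sarcomere length and begin recording. Blots should confirm less than 0.1 mol Pi/mol, including in a time-matched muscle without kinase.

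The treatment itself slows force redevelopment and dephosphorylates other contractile proteins. She must use each muscle's new baseline and avoid crediting troponin I alone.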